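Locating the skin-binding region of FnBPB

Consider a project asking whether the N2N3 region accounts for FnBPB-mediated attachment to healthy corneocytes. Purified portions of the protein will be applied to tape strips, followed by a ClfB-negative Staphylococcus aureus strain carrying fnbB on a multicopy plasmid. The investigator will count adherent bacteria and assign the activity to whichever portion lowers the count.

A quick reading of this screen could wrongly exclude N2N3. Although it is FnBPB's binding domain, pretreatment with it at 6 µM produces no detectable fall in adherence for at least one strain of this type, and clumping has been described. The corresponding domain of ClfB, which shares the ligand loricrin, does reduce adherence and should be included as the blocker.

Cut each donor's strip into quarters. Leave one untreated, and give the others 100 µL of 6 µM N2N3 from FnBPB, ClfB or ClfA, the nonbinding control. After 40 minutes at room temperature, wash with 1 mL of PBS and dry for five minutes. Add 100 µL of exponential-phase bacteria at OD600 1.0 in PBS for one hour at 37 °C. Rinse, count blind and note clumps.

Inhibition by ClfB but not ClfA suggests that FnBPB needs ligands that ClfB can occupy. It identifies neither the responsible FnBPB region nor the particular ligand, since ClfB has several. Keep N2N3 as a candidate even if it fails to block, and assign the region using bacteria that display FnBPB variants with and without it.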